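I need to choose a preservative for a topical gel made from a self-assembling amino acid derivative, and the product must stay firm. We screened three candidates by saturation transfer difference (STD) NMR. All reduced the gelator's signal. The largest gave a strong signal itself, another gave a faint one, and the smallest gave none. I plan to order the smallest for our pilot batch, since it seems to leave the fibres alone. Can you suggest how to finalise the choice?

Hold the order, because you could be choosing the one that softens your product. Fibres offer no fixed stock of sites to compete for, so the largest candidate may be building into them. The reduced gelator signal cannot rank your options, as it can reflect either slower release or more dissolved gelator.

Make all three formulations and a blank with equal gelator loading. After intensities level off, use fully relaxed proton NMR with a coaxial standard to obtain each solid fraction, 1 − visible/total. Then look for rigid preservative in undried samples by carbon-13 cross-polarisation magic angle spinning (CP/MAS).

- Keep the largest if it shows broad CP/MAS peaks and more gelator is solid. It may reinforce the product.
- Keep the faint responder if it lacks CP/MAS peaks and dissolved gelator is steady. Surface contact may be harmless.
- Expect the smallest to soften the gel if it lacks CP/MAS peaks and dissolved gelator rises.

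These patterns may not transfer to your gelator, so let rheology decide, allowing about 10% for noise. Also check that any incorporated preservative still protects the product.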